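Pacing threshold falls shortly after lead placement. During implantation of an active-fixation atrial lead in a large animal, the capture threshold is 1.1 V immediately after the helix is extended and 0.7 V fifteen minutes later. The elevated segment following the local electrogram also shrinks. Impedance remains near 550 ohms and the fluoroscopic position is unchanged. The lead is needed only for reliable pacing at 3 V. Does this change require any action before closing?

No, this is normal settling. The helix causes a small local injury, and the threshold falls as the current of injury subsides. Stable impedance and position are reassuring, and 3 V is over four times your threshold at the same pulse width.

Just finish the usual checks. Confirm adequate slack, tie down on the suture sleeve, and retest capture and sensing afterwards. Pace briefly at 10 V to check for phrenic stimulation, with any neuromuscular blocker worn off. Record the threshold, pulse width, P-wave amplitude and impedance as your baseline, then close.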